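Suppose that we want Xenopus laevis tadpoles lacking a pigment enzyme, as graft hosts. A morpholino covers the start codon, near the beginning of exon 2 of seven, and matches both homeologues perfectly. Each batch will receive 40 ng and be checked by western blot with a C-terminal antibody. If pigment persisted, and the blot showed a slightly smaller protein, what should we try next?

Escape by the other homeologue is the usual suspect, but both carry the target. Notice instead that the binding site lies in a piece that must be recognised and joined in while the message is assembled. Covering such a piece can get it left out, probably by hiding it from the assembly machinery, and the resulting product no longer carries the binding site.

Here, a message without exon 2 might start at a downstream AUG and yield a shortened, active enzyme. We would blame weak inhibition, and waste embryos on higher doses.

A morpholino within an internal exon can cause skipping even when it covers the start codon, so try RT-PCR next, at 40 ng, beside control-injected siblings. Use primers in exons 1 and 3, sequence any shorter product, and measure the normal message against a reference transcript. Moving the target onto a junction is no sure escape, since limited evidence shows that about 12 paired bases can cause intron retention. Look for longer products too, adding an intronic primer if the intron is long.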